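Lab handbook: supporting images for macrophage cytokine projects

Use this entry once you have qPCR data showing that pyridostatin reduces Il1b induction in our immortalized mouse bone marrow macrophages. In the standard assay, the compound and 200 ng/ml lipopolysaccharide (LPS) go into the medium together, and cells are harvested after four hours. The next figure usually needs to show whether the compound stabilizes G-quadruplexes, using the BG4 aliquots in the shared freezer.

1. Settle the dose by measuring survival in LPS-containing medium. Activation lowers tolerance, so be wary above roughly 25 µM.
2. **Leave LPS out of the two essential coverslips.** Give one pyridostatin and the other vehicle for four hours. Copying the standard assay risks a false negative, since concurrent or prior LPS can abolish the extra BG4 staining. Cytokine suppression can be strong even when that staining is flat.
3. Quantify BG4 nucleus by nucleus, then divide the compound's average by the vehicle's. Repeat on three independent cultures, because a reproducible ratio above one is your evidence.
4. When there is room, stain LPS-only and co-treated cells too. They reveal whether the increase vanishes, but can only be read beside the compound-only coverslip. Always include them with a new line, ligand or stimulus, where the interaction is untested.
5. To retain signal after activation, give compound or vehicle four hours before LPS. Recheck cytokines and DNA damage, since the exposure has changed.
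6. Claim only stabilization at this dose. Step 3 establishes neither persistence during co-treatment nor the cause of Il1b suppression.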